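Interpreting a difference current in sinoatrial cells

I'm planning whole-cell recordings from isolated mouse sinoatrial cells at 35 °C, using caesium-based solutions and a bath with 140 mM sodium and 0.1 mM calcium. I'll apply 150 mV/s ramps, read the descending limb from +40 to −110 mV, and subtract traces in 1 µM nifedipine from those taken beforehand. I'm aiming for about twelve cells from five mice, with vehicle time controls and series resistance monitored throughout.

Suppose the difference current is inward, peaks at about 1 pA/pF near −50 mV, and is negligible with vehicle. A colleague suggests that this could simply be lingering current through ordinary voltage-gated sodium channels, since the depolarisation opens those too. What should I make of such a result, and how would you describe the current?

Consider what a sodium channel experiences during your ramp. It opens on depolarisation and inactivates within milliseconds at 35 °C, and the descent from +40 to −50 mV then takes another 600 ms. A small persistent or window current could survive, so your colleague's idea is reasonable, but it would appear in your subtraction only if nifedipine blocked it. At 1 µM, nifedipine has little effect on these channels, so the residual current would have to be implausibly large to yield 1 pA/pF. Your vehicle result also argues against rundown.

L-type channels, meanwhile, experience little calcium-dependent inactivation in 0.1 mM calcium and can remain available on the way down. CaV1.3 activates at suitably negative voltages, particularly in low calcium. Some calcium could still enter, however, so nifedipine sensitivity alone doesn't identify the ion carrying the charge.

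I'd accept the result and describe it as a sustained, nifedipine-sensitive inward current peaking near −50 mV, consistent with the sinoatrial current Ist and probably dependent on L-type CaV1.3 channels. Ordinary sodium channels are an unlikely explanation. Sodium is the likely main carrier, which you could test by replacing it with NMDG before putting that in the name.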